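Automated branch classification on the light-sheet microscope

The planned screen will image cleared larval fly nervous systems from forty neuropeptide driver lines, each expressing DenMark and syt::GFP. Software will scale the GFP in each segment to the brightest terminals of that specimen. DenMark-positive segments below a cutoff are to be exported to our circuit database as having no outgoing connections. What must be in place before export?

1. Suspend that rule. CCAP midline arbors make clear-vesicle outputs despite negligible syt::GFP and bright terminals elsewhere, and other classes conceivably do too.

2. Cross drivers separately to nsyb::GFP and syt::GFP, staining identically for GFP and peptide. This helps whether vesicle preference or dimness explains the miss.

3. Compare low-scoring segments with peptide-rich branches. Refer peptide-free stretches carrying only nsyb::GFP for electron microscopy, because fluorescence cannot prove synapses.

4. Since nsyb::GFP also leaves gaps, export segments negative for both as "output not detected".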